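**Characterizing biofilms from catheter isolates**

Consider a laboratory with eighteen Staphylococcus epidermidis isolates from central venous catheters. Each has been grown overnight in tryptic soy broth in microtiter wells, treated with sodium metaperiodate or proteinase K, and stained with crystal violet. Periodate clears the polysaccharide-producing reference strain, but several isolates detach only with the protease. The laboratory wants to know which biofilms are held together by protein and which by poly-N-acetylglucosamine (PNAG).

These isolates depend on protein, but they may depend on PNAG too. Periodate can leave PNAG-dependent biofilms intact, probably because it opens sugar rings without cutting the backbone. Clearing the reference strain does not guarantee that it will clear others.

Test dependence directly with dispersin B, which cleaves PNAG. Treat washed biofilms at 20 µg/ml for 30 minutes at 30°C, beside proteinase K wells and matched buffer controls. From blank-corrected absorbances, calculate percentage removal as 100 × (1 − treated/control). Judge it against replicate variation and known PNAG-dependent and PNAG-independent biofilms, and confirm production with an anti-PNAG dot blot.

Removal by both enzymes indicates a mixed matrix, while removal by dispersin B alone indicates PNAG dependence. Removal by proteinase K alone, with a negative blot, indicates a protein-dependent, PNAG-independent matrix. If that blot is positive, PNAG is present without a demonstrated structural role.

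Laboratories differ in how often they encounter periodate resistance, and some never do. Check your conditions by running periodate in parallel and looking for blot-positive biofilms that withstand it but yield to dispersin B.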